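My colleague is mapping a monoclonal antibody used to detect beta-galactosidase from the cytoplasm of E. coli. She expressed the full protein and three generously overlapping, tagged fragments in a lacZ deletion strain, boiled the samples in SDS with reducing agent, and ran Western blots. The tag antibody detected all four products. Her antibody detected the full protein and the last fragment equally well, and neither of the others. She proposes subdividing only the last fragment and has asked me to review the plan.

The natural next move is to keep cutting the fragment that binds, and here that is correct.

That strategy becomes unsafe with glycan-reactive antibodies on folded glycoproteins. There, a subunit can be negative while a domain inside it binds strongly, possibly because construct boundaries alter exposure or glycan processing. Such cases call for testing every domain, removing each glycosylation site and confirming in the intact antigen.

Her antigen, however, is an unglycosylated bacterial cytoplasmic protein, examined after unfolding. It has no glycans to vary between constructs and little structure left to hide a site. The antibody behaves as though it recognizes a linear stretch, and the last fragment accounts for the full signal. The tag blot also shows that the negative fragments were made and transferred. She can set them aside and proceed as follows.

1. Divide the positive fragment into three or four pieces that overlap by about 20 residues, so that a short epitope remains whole in at least one. Fuse small pieces to a carrier so that they express and stay on the membrane.

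2. Blot similar amounts under the same conditions as before. Include the parent fragment as a positive control and the carrier alone as a negative control.

3. Probe a duplicate blot for the tag, and count a piece as negative only if it is present at the expected size.

4. Cover the smallest reactive piece with overlapping synthetic peptides, such as 15-residue peptides offset by three. The stretch shared by the reactive peptides locates the epitope.

5. Preincubate the antibody with a reactive peptide and check that this blocks detection of the full protein, while an unrelated peptide does not.

She can then report a linear epitope recognized under blotting conditions. Glycosidase digests, glycosylation mutants and separate domains from the negative fragments would add nothing useful, and I would approve her plan.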